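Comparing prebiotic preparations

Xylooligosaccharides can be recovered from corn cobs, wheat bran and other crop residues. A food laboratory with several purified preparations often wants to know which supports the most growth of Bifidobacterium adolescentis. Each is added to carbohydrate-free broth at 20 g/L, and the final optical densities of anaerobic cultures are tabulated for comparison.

A fair comparison of best yields requires a dose curve for each preparation. More oligosaccharide can produce less biomass, so a material that looks inferior at 20 g/L may perform well at a third of that dose. Support for this effect is slim and comes from a milk oligosaccharide. Whether it occurs with these materials must be measured.

Test each at 2, 4, 6, 8, 10, 15 and 20 g/L, with identical inocula and broth strength. Include a known utilizer, along with lactose and sugar-free controls. Record biological triplicates for roughly three days to catch any second growth phase.

Plot final OD, less its blank, against dose, and repeat the experiment to confirm each maximum. The fraction missed by the original assay is 1 − (OD at 20 g/L / maximum OD). Report both readings with their doses, and say whether the ranking changes.

Resist attributing a low yield to fermentation acids before seeing the curve. A simple acid limit predicts that yield will level off. A downturn calls for pH and residual sugar measurements and another source of material.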